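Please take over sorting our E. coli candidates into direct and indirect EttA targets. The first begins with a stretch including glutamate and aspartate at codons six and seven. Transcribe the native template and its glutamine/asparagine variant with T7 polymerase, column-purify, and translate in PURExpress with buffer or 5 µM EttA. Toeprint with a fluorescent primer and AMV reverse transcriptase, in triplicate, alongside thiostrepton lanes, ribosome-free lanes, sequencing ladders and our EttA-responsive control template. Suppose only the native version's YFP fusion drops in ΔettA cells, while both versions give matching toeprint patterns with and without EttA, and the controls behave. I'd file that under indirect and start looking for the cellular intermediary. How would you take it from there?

Before interpreting matching lanes, we need to ask what could have made them differ. Inactive EttA, an unsuitable nucleotide balance or EttA carried in with the ribosomes could all hide a response, but the responsive control argues against each. Carryover from RNA purification could inhibit translation, but good thiostrepton toeprints show that ribosomes at least initiate. Ribosome-free lanes account for places where AMV stops on RNA structure alone.

The readout itself is more selective. A toeprint requires a ribosome to stay on the message until reverse transcriptase reaches it. Acidic residues near the start of a nascent chain can destabilise the ribosome and cause translation to abort, with loss of peptidyl-tRNA. If EttA directly prevents that, it could raise protein output without changing any clear band, because the failed ribosomes have already left. A control that gives a stable, EttA-sensitive toeprint would not test this possibility.

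The buffer matters too. Magnesium and polyamines support translation, but they also hold ribosomal subunits together, so PURExpress could suppress the very instability that makes this sequence need EttA in cells. Notice that the native and variant templates match even without EttA. We have therefore seen no sequence-dependent defect for EttA to rescue. Meanwhile, the cellular dependence follows two early codons, which fits an effect on the translating ribosome at least as comfortably as it fits an intermediary.

I would leave the candidate unresolved and add one experiment before searching for an intermediary: translate both YFP fusions in PURExpress, with and without EttA, and measure full-length product across a short magnesium series. Selective stimulation of the native version would strongly support direct action. A native-specific deficit that EttA cannot rescue would make a missing cellular factor worth pursuing, while no deficit would mean we still have not reproduced the problem. I am fairly sure that filing it as indirect now risks discarding a direct target, though less sure that abortive translation is the mechanism.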